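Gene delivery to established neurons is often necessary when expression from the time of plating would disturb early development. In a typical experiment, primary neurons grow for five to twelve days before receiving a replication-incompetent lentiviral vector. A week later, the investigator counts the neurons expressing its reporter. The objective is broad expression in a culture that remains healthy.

Most investigators first pipette vector straight into the medium. This leaves some transducible neurons unlabelled, apparently because their developing hyaluronan matrix restricts access. Instead, add freshly dissolved hyaluronidase together with the vector, at a final 10–30 U/mL, and leave both for at least 48 hours. The upper dose gives better coverage, generally without detectable extra death, but substantially more is toxic. Evidence is sparse and the benefit declines with age, so check labelling, survival and your readout against enzyme-free sister wells. Avoid digestion when perineuronal nets must remain intact.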